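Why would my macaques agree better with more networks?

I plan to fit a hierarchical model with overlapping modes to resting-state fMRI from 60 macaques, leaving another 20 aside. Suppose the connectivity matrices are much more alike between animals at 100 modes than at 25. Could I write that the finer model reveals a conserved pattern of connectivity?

First see whether the agreement survives without the connectivity prior. Split each reserved animal's data in half and regress both sets of maps onto each half, with that prior left out. Compute partial correlations (0.01 is a workable Tikhonov parameter) and apply Fisher's transformation. Then compare similarity between animals, and how often one half identifies its owner's other half. Do this for all edges, and again for only the modes matched across fits.

A rise like yours is known from stochastic PROFUMO in about 1,000 or more adult humans, and cannot be assumed in a small monkey sample. Even in people the cause is unsettled. Separating merged signals may remove spurious edges, or individuals may be pulled harder toward the group, which would mimic conservation. Confirm too that your extra modes are neither empty nor artefactual.

If the gain vanishes or identification worsens, drop the claim. Otherwise report greater consistency, without calling it accuracy, and default to the fit that better predicts an unrelated trait under cross-validation.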